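An E. coli cell needs only a few hundred molecules of biotin. An overproduced biotin-synthesis enzyme can meet that demand even after losing its catalytic serine, so a growth test may pass a severely damaged enzyme as normal.

A β2 adrenergic receptor with a supposedly uncoupling mutation can similarly give a substantial calcium response, probably because overexpression and amplification compensate for scarce surface receptor. In both cases, a plentiful, handicapped protein meets a readout that asks little of it.

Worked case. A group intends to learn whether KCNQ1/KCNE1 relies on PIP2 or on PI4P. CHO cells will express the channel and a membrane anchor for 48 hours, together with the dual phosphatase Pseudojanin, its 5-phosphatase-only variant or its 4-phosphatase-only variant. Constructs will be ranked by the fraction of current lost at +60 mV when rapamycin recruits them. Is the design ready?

Each enzyme is restrained only by its location. A partial restraint on an abundant catalyst can leave enough activity to drive a sensitive response. Residence in the cytosol is here the counterpart of the mutations, and channel closure that of growth or calcium release. The most effective construct could do its work before recording begins and then rank low, obscuring which lipid matters. Unlike the mutants, these enzymes have working active sites, so inactivating those supplies a control.

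Recruitable phosphatases act without rapamycin. With the anchor, Pseudojanin can virtually eliminate this current and the 5-phosphatase variant can halve it, while the 4-phosphatase variant spares it. Because findings differ among laboratories, measure the loss locally. Add dead Pseudojanin plus anchor, and verify it against channel-only cells. Record 10–25 fluorescent cells per group, uninduced and at a fixed time after break-in, retaining those with little current. Calculate 1 − (mean test current density / mean dead-control density), and report this for every construct before interpreting its rapamycin response.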